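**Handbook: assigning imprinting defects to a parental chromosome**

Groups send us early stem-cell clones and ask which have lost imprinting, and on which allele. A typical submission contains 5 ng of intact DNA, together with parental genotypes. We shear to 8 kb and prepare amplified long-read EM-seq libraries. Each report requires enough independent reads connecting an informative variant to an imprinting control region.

1. Combine all the protected, purified DNA, in 6.6 µL, with 13.4 µL formamide. At 67%, strands separate with less heat.
2. Incubate for 10 minutes at 80 °C and chill immediately. Standard denaturation (20%, 85 °C) probably breaks more of the long molecules that allele assignment needs, and extra PCR only duplicates survivors.
3. Deaminate in 100 µL without prior cleanup, since APOBEC tolerates this formamide. Then purify, amplify and sequence.
4. Verify conversion and count deduplicated spanning reads per allele before reporting, because the complexity gain is not firmly established.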